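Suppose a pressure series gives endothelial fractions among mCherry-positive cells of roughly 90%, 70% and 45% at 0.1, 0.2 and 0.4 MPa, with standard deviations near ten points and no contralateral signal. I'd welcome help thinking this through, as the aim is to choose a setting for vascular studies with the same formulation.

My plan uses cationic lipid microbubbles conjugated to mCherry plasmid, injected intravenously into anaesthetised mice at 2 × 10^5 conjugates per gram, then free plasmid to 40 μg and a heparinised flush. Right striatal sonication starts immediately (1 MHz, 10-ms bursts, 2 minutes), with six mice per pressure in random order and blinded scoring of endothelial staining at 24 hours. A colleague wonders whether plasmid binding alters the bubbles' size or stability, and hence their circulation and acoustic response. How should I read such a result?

Your colleague's mechanism is physically reasonable. DNA neutralises some of the shell's charge and could promote aggregation or change bubble lifetime, shifting the pressure at which a given effect occurs. However, every group receives the same conjugated formulation, and so will your later studies. Whatever binding does to the bubbles is already included in the measured pressure response. To create a false trend, the preparations would have to differ systematically between pressures, which random ordering makes unlikely. Immediate sonication also leaves little time for losses in circulation. The concern would matter mainly if you borrowed a threshold from unloaded bubbles or changed formulation.

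The trend itself makes mechanical sense. At 0.1 MPa, gently oscillating bubbles act mostly on the endothelium they touch. Higher pressures increasingly open the barrier and let plasmid reach cells beyond it. With six mice per group, the standard errors are about four points, against steps of 20 and 25 points. The blank contralateral side indicates that detectable expression requires ultrasound, even with free plasmid circulating.

The remaining consideration is that your fraction measures selectivity. A value of 90% does not tell you how much of the endothelium was transfected, and the lowest pressure may label fewer cells. That would alter your choice only if coverage were too sparse for the intended study, which you can judge from the same sections.

I would read the result as a real decline in endothelial selectivity with increasing pressure and choose 0.1 MPa for vascular work. Keep the plasmid loading, bubble dose and injection timing the same, and record the proportion of endothelial cells that are positive. Sizing the loaded bubbles is useful for batch consistency, but you do not need a comparison with unloaded bubbles to make this decision.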